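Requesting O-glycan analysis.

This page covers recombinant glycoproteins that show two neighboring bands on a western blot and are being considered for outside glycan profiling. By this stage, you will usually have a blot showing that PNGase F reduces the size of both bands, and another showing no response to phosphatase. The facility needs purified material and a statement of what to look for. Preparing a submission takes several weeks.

Complete these steps before scaling up, because those two blots leave phosphorylation open and you could be ordering the wrong analysis.

1. Denature a sample, then add nonionic detergent so that SDS does not disable the enzymes. Use protease inhibitors to preserve both forms, and omit phosphatase inhibitors.
2. Set up matched reactions with no enzyme, each enzyme singly, and PNGase F followed by phosphatase with its cofactors. The last is essential, since phosphate removal may become possible or visible only after deglycosylation. Include it even if your phosphatase control worked, as that demonstrates activity alone.
3. Run the combined digest beside the PNGase F digest, so that any change in spacing can be traced to phosphatase.
4. If one band remains, verify that it contains roughly both signals and that inhibitors block the change. This guards against degradation.
5. Request phosphosite mapping if the merger passes those checks. If both bands withstand complete digestion, O-glycan profiling is reasonable, although cleavage, alternative initiation, and resistant phosphate remain candidates.

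The frequency of this false negative is unknown, so test each N-glycosylated target.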